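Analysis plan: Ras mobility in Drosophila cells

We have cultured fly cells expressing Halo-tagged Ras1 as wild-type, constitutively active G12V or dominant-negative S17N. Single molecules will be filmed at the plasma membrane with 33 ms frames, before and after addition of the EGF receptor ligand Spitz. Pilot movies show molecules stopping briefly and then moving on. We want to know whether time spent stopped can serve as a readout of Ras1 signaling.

Stops can reflect binding to any slow partner, so we will not rank variants by activity alone. S17N holds on to its activator, Sos, and could stop more than G12V. Serum-starved wild-type will be our low reference.

1. We will track Sos, the effector Raf and each variant at matched times after Spitz, below one molecule/µm².
2. In tracks of at least ten frames, we will score residence within a 50 nm radius for at least five frames, after checking these settings against localization precision.
3. We will report trapped time over tracked time, event frequency and zone size.
4. We will compare trapping with Σ pᵢfᵢ, each state's share of time multiplied by its trapped fraction, summed over the free, Sos-bound and Raf-bound states.
5. We will measure GTP loading by pull-down, and two-color proximity to Sos against an inert membrane protein.

High trapping with low loading and Sos colocalization will suggest unproductive upstream binding. Evidence for this effect comes from human cells and varies between labs, so we will test it by depleting Sos before assigning a cause.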